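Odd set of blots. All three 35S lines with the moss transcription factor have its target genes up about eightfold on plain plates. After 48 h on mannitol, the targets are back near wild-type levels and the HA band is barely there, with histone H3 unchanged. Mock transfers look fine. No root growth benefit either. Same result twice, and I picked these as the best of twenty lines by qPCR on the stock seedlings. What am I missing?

I picked the lines by RNA in unstressed seedlings, which says nothing about whether the transcript or protein lasts on mannitol. Even with 35S, stress can lower either, and losing the factor would explain both the lost targets and the absent root benefit, so it may still be protective. Three lines agreeing makes insertion effects unlikely.

I'll take RNA and protein from the same samples at 0, 6, 24 and 48 h, with mocks, and first run qPCR on the transgene itself, using references stable on mannitol.

- If RNA falls too, 35S output or message stability is the problem. If an unrelated reporter with the same promoter and terminator also drops, I'd test RD29A or UBQ10 with different untranslated regions. If it holds, one unproven possibility is a stress-induced host microRNA matching the moss sequence. I'd recode candidate sites synonymously and recheck RNA on mannitol.
- If RNA holds while HA falls, I'll try 50 µM MG132 for 4 to 6 h as the decline begins, plus a cycloheximide chase. Faster turnover means mapping and removing the destabilising region, or trying an orthologue.
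- If RNA and protein half-life both hold, translation is the suspect. I'd check polysome loading and change the 5′ leader.

I'll also boil one set directly in SDS buffer, in case the factor is becoming insoluble or degrading during extraction. Tag clipping alone wouldn't explain the targets dropping.

Before recloning, it's worth blotting a few of the other seventeen lines, this time choosing on HA and target expression after 48 h on mannitol.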